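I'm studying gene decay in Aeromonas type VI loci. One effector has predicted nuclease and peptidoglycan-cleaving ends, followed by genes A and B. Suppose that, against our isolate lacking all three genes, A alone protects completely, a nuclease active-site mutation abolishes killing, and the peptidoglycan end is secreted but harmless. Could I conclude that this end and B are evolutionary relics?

Best answer: Your three observations look independent, but they share a premise, namely that the test cell would suffer if the activity were there. When several tests rest on one unverified premise, they can agree beautifully and mislead together.

Imagine that the peptidoglycan end works, but your isolate is insensitive to it. A would suffice, the nuclease mutant would be harmless, and the secreted truncation would do nothing. You would get identical data and describe an intact pair as decayed.

Aeromonas can indeed survive a functional, delivered domain without its immunity protein. The evidence is narrow and the mechanism unknown, but it limits your conclusion to "no detectable activity against this strain".

To go further, find another species that the domain harms, starting with periplasmic expression in E. coli. Then test delivery from an attacker cleared of its other antibacterial effectors, which should retain Hcp secretion and have no residual killing. Compete each truncation against prey carrying vector, A, B or both. Killing by the peptidoglycan end that B alone prevents would refute decay. If nothing dies, try further species or conditions before using the word relic.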